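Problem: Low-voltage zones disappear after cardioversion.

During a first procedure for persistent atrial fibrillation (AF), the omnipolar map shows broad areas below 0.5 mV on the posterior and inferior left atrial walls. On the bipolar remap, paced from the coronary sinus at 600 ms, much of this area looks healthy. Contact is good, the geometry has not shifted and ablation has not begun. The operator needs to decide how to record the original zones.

Likely cause: Slow pacing conceals tissue that loses voltage at AF-like rates. This remap alone cannot establish artefact.

Action: Map again at 250 ms with the pacing site, catheter and settings unchanged. Confirm 1:1 capture, and stop if pressure falls. Most missing zones should reappear.

Record zones that persisted at 600 ms as fixed, those recovered only at 250 ms as functional, and those absent from both maps as unconfirmed. If fast mapping is impossible, enter the missing zones as indeterminate. Reappearance alone is no reason to ablate.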